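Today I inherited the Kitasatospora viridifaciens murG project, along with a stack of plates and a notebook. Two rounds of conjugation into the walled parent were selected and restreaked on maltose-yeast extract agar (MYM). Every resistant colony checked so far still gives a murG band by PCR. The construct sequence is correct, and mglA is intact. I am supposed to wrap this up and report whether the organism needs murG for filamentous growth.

Results like these arise when cells that keep murG survive selection and those that lose it fail to establish. That can happen on MYM even though MglA supports normal growth there later, so I cannot call murG essential. I will repeat the selection on LPMA, the L-phase medium with 20% sucrose, and stay on it while screening for second crossovers. Only isolates with no intact murG by sensitive PCR will move to MYM, promptly, for comparison with the parent. Support for this is only qualitative, so I will repeat the MYM selection alongside.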